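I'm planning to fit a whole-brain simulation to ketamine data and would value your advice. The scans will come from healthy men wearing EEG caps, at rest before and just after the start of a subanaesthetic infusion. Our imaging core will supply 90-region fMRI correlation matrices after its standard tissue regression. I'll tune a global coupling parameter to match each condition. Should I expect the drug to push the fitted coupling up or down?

Your fit inherits whatever is in those matrices, and their overall direction depends on how the scans are cleaned. After tissue regression, the significant changes in this setting are mostly increases. After removal of noise components from independent component analysis (ICA), they are much more numerous and mostly decreases. If higher coupling produces higher correlations in your simulation, you could obtain opposite accounts of ketamine from the same men. A good fit to the core's matrices would not reveal this.

Ask for the scans themselves and proceed as follows.

1. Build baseline and drug matrices with the core's tissue model. Use 24 motion terms and a 0.01 Hz high-pass filter here and in both versions below.
2. Run ICA, identify noise components with a classifier such as FIX, add their time courses to the model, and build a second set.
3. Phase-randomise every added time course until it correlates below 0.1 with its source. Use these in place of the ICA regressors for a third set, which controls for the number of regressors.
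4. Test drug against baseline at the same corrected threshold in each set, and count the connections that rise and fall.
5. Compare the balances. Agreement means that the direction survives this choice. Similar shifts with ICA and surrogates point towards nonspecific signal loss. A shift with ICA alone, which I expect, means that the content removed matters.
6. Fit your simulation separately to all three sets with identical settings.

ICA probably strips out motion or physiological artefacts that pass for increased connectivity, but it may also remove neural signal and exaggerate the decreases.

If the sets disagree and the drug's noise is substantial or unknown, try the ICA set first as your working input. Report all three coupling estimates, and if their changes differ in sign, state that the inferred drug effect depends on the clean-up.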